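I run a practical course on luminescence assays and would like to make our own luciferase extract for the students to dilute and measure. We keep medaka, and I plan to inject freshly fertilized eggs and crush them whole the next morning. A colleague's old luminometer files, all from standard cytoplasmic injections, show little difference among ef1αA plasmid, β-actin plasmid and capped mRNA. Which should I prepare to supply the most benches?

Readings like those sum the luciferase made throughout the egg, so they reflect both the construct and where it was deposited. The cytoplasmic tie disappears in yolk, where ef1αA alone improves greatly, giving roughly 3.5 times the signal. Prepare the ef1αA Ds plasmid at 10 ng/µL with 100 ng/µL Ac mRNA, inject 2–4 nL into each one-cell egg's yolk, and crush after a day at 28°C. Survival dips, leaving about triple the supply overall. Other strains may differ, so measure a small batch from each site before term.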